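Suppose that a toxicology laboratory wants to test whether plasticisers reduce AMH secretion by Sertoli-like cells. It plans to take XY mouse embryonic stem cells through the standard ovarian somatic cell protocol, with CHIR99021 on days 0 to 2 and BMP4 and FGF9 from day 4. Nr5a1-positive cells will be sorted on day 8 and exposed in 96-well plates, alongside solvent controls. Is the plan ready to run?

Begin by asking whether any step that builds the test cells could also determine their identity. A treatment needed to establish a lineage may tilt a later choice within it, even after withdrawal, and a marker shared by both branches will not reveal the tilt.

Nr5a1 is such a marker. The unmodified protocol produces Nr5a1-positive cells rich in Foxl2 and poor in Amh, even from XY lines, perhaps because WNT activation by CHIR99021 has a lasting effect. The solvent controls would have little AMH to lose, and a harmful compound could be scored as inactive.

The plan therefore needs amending. Leave the first four days intact, then inhibit WNT with 20 μM IWR1, alongside 20 ng/mL BMP4 and 2 ng/mL FGF9. Serum replacement at 10% is preferred, although 15% works. BMP4's pro-ovarian action in the embryo is no reason to drop it, as functional Sertoli-like cells develop with it present. On about day 8, select Nr5a1-high, Sox9-high, PDGFRα-negative cells, and confirm measurable AMH secretion before adding any test compound.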